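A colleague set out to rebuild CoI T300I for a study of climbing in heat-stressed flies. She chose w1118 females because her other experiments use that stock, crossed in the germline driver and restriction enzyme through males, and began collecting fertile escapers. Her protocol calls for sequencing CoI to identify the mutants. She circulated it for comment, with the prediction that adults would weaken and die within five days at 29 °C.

Mutating a trusted stock and verifying the target gene is the usual route, but it ignores the variant this phenotype requires. T300I kills only in the right mitochondrial background: otherwise harmless CoIII leucine 109 permits lethality, while proline rescues. Most stocks, including the w1118 tested, carry proline, so her flies will probably climb and survive normally. She should genotype her culture before keeping that prediction. If it has proline, she should restart with homoplasmic leucine females matching the original mutant's haplotype, because later crosses to males cannot repair the choice. Her current mutants can serve as suppressed comparisons.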